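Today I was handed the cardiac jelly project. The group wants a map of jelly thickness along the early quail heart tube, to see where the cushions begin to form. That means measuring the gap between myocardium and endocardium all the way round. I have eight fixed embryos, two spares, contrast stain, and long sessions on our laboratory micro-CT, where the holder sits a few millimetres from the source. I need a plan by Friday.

My inner boundary is one cell thick, so if it sags or blurs, the whole map is wrong. My instinct is to clamp the mount, wait, and fix drift afterwards. But the embryo will keep receiving radiant heat throughout the scan. Waiting will not stop that, and aligning projections cannot reverse a change in shape. The key job is therefore to shield the sample with reflective Mylar.

I will take confocal stacks first. Preparation can shrink tissue and collapse lumens, possibly through the stain's high osmolarity, so I need an independent record of the geometry.

After staining, I will put each embryo into just-melted cocoa butter in a plastic straw about 4 mm wide. Once set, the butter will support it gently and keep it moist.

Then I will wind a few snug layers of Mylar over the embryo's position, fasten them outside the field of view, and check clearance through a complete turn. The film turns back radiant heat at little cost in X-rays.

When the mount has equilibrated, I will compare two projections taken at one angle several minutes apart. Continued movement means trying more layers or backing away from the source. I will then scan the heart at 0.5–0.6 μm, using about 1.5 μm for any whole-embryo overview.

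I need not build a filter for fat crystals, since cocoa butter looks uniform at this scale. I will threshold first and deal with voids only if I see them.

Before measuring, I will check that the endocardium is crisp and unbroken, confirm its identity histologically, and compare the lumen with the confocal stacks, because sharp tissue can still be shrunken.

The case for Mylar is only qualitative, and the best layer count is unknown. I will scan a spare with it and then without, in that order, since heat damage may last.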